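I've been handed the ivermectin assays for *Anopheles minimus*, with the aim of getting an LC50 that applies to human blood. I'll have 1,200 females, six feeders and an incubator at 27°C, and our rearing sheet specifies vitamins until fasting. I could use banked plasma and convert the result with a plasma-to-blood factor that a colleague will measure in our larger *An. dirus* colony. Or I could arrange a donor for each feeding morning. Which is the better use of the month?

The first route calibrates a shortcut in one organism and applies it to another. That assumes the factor belongs to the material alone. When the readout is a living thing's response, the factor may belong just as much to the organism, and measuring it carefully in the wrong one won't tell me so.

For these two, the assumption is known to fail. Plasma makes ivermectin less lethal to *An. dirus*, so my colleague's factor would tell me to revise my LC50 downward. But plasma makes it more lethal to *An. minimus*, so my value would already be too low. I'd enlarge the error and overstate susceptibility, with nothing odd in my controls. Why the species differ is an open question.

So I'll arrange donors and use no conversion. The banked plasma, if AB-positive, can serve for diluting stock in amber glass, at one part to 99 parts fresh blood.

I'll also amend the rearing sheet for both colonies. Long supplementation has no detected effect on my species' LC50, but it inflates my colleague's, and a brief course avoids most of that while apparently still helping controls survive. Adults will get 5% multivitamin syrup with 5% sucrose for 48 hours after emergence, then 10% sucrose, on fresh cotton daily.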